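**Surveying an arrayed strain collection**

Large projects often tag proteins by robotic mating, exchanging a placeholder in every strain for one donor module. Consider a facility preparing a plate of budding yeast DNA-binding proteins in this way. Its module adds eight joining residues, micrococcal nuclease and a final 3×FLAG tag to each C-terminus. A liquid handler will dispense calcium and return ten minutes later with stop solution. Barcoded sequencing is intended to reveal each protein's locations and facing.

The epitope lies beyond the nuclease, where it adds nothing to the tether. Every protein therefore gets only eight linker residues. Some will tolerate this, but others may bind without cutting, probably because their termini stand too far from DNA. Nor is precision assured, since a protein's own flexible tail may govern the reach.

Move 3×FLAG between factor and nuclease before distributing the module, making about 33 mostly hydrophilic residues with the joining sequence. Support for this length comes from only a few yeast proteins, so pilot it and use short versions only alongside long ones. Check each strain for cleavage at known sites over random regions.

To learn facing, provide an N-terminal option and favor whichever end lies nearer the bound DNA. Cuts confined to one flank of strong, strand-aligned motifs (p < 0.001) reveal orientation, but balanced cuts do not rule it out.

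Finally, program the handler to stop each column after about 30 seconds, and base both maps and orientation on those samples. Confirm any later, poor-motif peaks by another assay.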